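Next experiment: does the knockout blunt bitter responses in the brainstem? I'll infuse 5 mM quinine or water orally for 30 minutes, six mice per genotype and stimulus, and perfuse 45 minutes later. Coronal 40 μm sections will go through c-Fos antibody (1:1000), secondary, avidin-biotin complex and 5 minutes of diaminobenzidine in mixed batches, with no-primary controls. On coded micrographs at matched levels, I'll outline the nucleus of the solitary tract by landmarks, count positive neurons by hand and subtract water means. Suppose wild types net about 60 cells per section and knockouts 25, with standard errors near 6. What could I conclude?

I could conclude that the knockout blunts the quinine-evoked c-Fos response in the nucleus of the solitary tract, to roughly 40% of the wild-type level. The difference is 35 cells per section, with a standard error of about 8.5, taking mice as the replicates. That is around four standard errors, with a rough 95% interval of 17 to 53 cells.

Diaminobenzidine intensity and the judgement of faint nuclei can both shift counts, but they would have to shift them differently by genotype to produce this gap. Mixed batches spread staining variation across groups, coding keeps my expectations out of the counts, and matched levels keep the sampled anatomy comparable. Subtracting each genotype's water mean accounts for baseline expression and the response to infusion itself.

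The remaining 25 cells are also well above zero, so the response is reduced but not abolished. I'll plot counts for individual mice in all four groups and report the genotype-by-stimulus interaction as the formal test.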